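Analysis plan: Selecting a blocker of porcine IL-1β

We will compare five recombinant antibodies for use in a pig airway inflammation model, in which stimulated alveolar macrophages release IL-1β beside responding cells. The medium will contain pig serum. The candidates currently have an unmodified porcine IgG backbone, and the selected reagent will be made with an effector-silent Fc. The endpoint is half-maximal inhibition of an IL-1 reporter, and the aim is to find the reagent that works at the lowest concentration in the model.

A quick ranking against soluble IL-1β could misstate the final reagent's potency and possibly select the wrong clone. For IL-23, antibodies that tie in a premix differ about tenfold in co-culture with CD64-positive THP-1 producers, with wild-type Fc outperforming silenced Fc. Alveolar macrophages also bear Fcγ receptors, so we will treat a similar gap for porcine IL-1β as a possibility to be tested.

1. Each clone will be prepared with matched receptor-binding and silenced Fc regions. Both members of a pair will share a plate, together with an isotype control, antibody-free wells and unstimulated wells.
2. A pilot will set cell numbers and stimulation, confirm that the stimulus does not itself activate the reporter, and locate the antibody-free signal peak in each assay. Those peaks will fix the reading times.
3. Every pair will be titrated in macrophage-reporter co-culture and after premixing with cell-free macrophage-conditioned medium. The reporter line will be identical in both.
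4. Both assays will be run with and without pig IgG at the concentration supplied by the model's serum, since competition for receptors might narrow any gap. The IgG-containing condition will govern selection.
5. Responses will be normalized to the plate controls and fitted with four-parameter logistic curves. Any series missing a plateau will be repeated over a wider range. Soluble IC50s will not substitute for co-culture values for either variant.
6. For each clone and assay, we will calculate R = IC50(silenced) / IC50(wild type), summarizing log R with a confidence interval across macrophage donors. We will also report the individual IC50s, as R alone cannot distinguish a wild-type gain from a loss by the silenced variant.

If R stays near one in both assays, we will select by soluble IC50 and retain that assay for later screening. If R departs from one only in co-culture, we will select the clone whose silenced version is most potent in co-culture.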